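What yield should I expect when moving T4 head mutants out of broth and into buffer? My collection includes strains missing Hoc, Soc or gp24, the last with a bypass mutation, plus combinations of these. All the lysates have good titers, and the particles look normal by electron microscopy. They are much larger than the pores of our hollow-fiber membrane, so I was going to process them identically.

Best answer: No single yield applies. Strains missing both gp24 and Hoc can be retained yet lose infectivity, however normal they look. Default to gravity size exclusion for those, using Sepharose 4B in your final buffer and collecting the void-volume peak.

Before pumping any mutant, test a portion at your intended settings, alongside wild type and an unpumped aliquot. Divide output titer × volume by input titer × volume, and scale up only if repeated runs leave enough infectious phage. The evidence is too limited to supply a safe pressure or standard loss.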